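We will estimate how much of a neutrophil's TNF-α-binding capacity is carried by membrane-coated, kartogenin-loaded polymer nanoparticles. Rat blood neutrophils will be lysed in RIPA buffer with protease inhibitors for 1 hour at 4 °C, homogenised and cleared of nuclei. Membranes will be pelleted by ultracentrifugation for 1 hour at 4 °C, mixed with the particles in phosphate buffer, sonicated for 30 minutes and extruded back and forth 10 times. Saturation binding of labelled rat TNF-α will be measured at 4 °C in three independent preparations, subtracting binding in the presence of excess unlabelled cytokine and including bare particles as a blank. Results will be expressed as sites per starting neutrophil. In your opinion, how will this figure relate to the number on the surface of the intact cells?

The figure will probably be far below the number on intact cells, and may be indistinguishable from the bare-particle blank.

The main cause is the lysis buffer. RIPA typically contains about 1% nonionic detergent together with deoxycholate and SDS, and is designed to dissolve membranes. An hour in it will move most TNF receptors into detergent micelles, which largely stay in the supernatant during a one-hour ultracentrifugation. The pellet will consist mainly of detergent-resistant material and aggregates, so most receptors will be discarded before they meet the particles. Protease inhibitors and cold limit degradation but do not prevent this extraction.

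Sonication and extrusion may cost some further activity through heating, handling losses or inverted membrane, but chilled membrane vesicles generally retain useful receptor activity through such steps. Gentler coating would not rescue this preparation.

The binding controls are appropriate, but they cannot correct for missing receptors. Three preparations would simply reproduce the loss, which would say little about what a properly coated particle can carry.

Replace RIPA with detergent-free hypotonic lysis and Dounce homogenisation, or use nitrogen cavitation. Remove nuclei and granules before pelleting the membranes, since granules hold an internal receptor pool, and sonicate briefly on ice. Then measure specific binding on intact cells, isolated membranes and finished particles from the same batch, all per starting cell, to obtain the fraction actually transferred.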